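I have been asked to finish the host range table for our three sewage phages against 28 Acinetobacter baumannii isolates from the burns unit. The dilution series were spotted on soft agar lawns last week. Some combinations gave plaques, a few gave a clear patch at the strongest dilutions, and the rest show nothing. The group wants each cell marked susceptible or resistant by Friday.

These scores come from growth on agar, and A. baumannii can support a phage in broth without ever showing plaques. Blanks and clear patches therefore stay undecided. Growth curves could miss replication too.

I'll shake each undecided pair in LB at 37°C with 10^4 PFU/ml for three days, transferring 1:100 daily, then titre filtrates on another strain where that phage plaques. Two transfers leave only about 1 PFU/ml of input. Counts well above that mean replication, provided phage-only and bacteria-only controls end blank. Disappearance, while a known host amplifies it, means no infection detected.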